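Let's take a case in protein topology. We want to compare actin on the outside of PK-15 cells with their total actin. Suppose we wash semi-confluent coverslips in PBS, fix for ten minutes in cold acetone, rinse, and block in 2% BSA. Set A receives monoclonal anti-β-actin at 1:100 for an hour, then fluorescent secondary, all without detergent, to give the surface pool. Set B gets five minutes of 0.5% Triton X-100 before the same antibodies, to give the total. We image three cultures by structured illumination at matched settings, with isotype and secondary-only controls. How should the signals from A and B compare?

We should expect A and B to look much the same, with both showing intracellular actin. Could fixation alone have let the antibodies in? Here it would, because acetone extracts membrane lipids as it fixes. After ten minutes, the cells in both sets are thoroughly permeable, and Triton adds little. Abundant cortical actin and stress fibers will swamp any small surface pool, so we cannot read A divided by B as the fraction outside. Our isotype and secondary-only controls may be perfectly clean, since this binding is specific. To measure surface actin, we should stain live cells at 4 °C, wash and then fix, excluding damaged cells with a membrane-impermeant dye.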